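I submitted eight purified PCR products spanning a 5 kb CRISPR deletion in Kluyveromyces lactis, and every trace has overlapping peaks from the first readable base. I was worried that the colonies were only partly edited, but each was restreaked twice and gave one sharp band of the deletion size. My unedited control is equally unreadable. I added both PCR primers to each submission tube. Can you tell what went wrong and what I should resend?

The two primers in each tube are almost certainly the cause. Sanger sequencing needs one primer per reaction. With both present, you read from both ends at once and get two superimposed sequences from the first base. That also explains the unreadable control. Partial editing would usually give a clean start that turns mixed at the edit, and your restreaks and single bands already argue against it.

Resend the same purified products with the forward and reverse primers in separate tubes, including the control. Follow your provider's amounts, typically about 10 to 40 ng of a 500 to 1,000 bp product and a few to 25 pmol of primer. The first 30 to 50 bases are usually poor, so use a primer roughly 100 to 600 bases from the junction. One direction is often enough to confirm it.

If the traces are still mixed from the start, suspect leftover PCR primers, and treat with exonuclease I and phosphatase or gel purify. A nested sequencing primer also helps if there is a hidden second product.

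While you wait, run a short PCR inside the deleted region, with the parent as a positive control. The small deletion product can outcompete the much longer wild-type one, so a missing internal band is better evidence that the region has gone.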